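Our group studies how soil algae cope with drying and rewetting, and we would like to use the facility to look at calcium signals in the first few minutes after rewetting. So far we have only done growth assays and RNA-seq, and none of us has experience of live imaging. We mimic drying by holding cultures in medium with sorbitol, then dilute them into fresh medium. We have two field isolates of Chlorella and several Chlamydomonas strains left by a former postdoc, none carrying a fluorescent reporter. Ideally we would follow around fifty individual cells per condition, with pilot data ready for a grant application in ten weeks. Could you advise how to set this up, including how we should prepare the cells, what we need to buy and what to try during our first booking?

A pilot in ten weeks is realistic if you start with one walled Chlamydomonas strain, such as CC-125, and a calcium dye. Wall-deficient strains such as cw15 may give no calcium spikes on dilution, even though they respond readily to salt. Why, and how generally, is uncertain, so only use one alongside a walled control. Please send us the strain names and your sorbitol protocol. Loading is the main technical hurdle: AM dyes generally work poorly in these algae, Chlorella has a tough wall, and making reporter lines could consume all your time.

Buy 10 kDa Oregon Green 488 BAPTA-1 dextran, Texas Red dextran as a reference for swelling, poly-L-lysine, EGTA, channel slides and tubing. Biolistic loading is established for walled Chlamydomonas, so arrange access to a gene gun and its consumables now. Electroporation is an alternative that needs optimising. Also request a published cytosolic calcium reporter strain, again walled, as a fallback.

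Load mid-log cells and allow a couple of hours for recovery before your usual sorbitol treatment. If that lasts days, load towards its end, keeping sorbitol present. Settle cells for 15 minutes in channels coated with 0.01% poly-L-lysine. Rewet by perfusing medium matching your usual final dilution, with calcium unchanged. That may be too mild to trigger spikes, so also try a rapid switch to deionised water with 50 µM CaCl₂.

Book half a day on a widefield microscope with a member of staff, and bring loaded cells, unloaded cells and all solutions. Use unloaded cells to check chlorophyll autofluorescence and practise switching solutions without losing focus. Then record loaded cells at 40x and about five frames per second, with minimal light, for one minute before and five minutes after rewetting. Include a sorbitol-to-sorbitol switch as a flow control, and finish with acetate buffer near pH 4.5 as a positive control. If that gives no signal, troubleshoot loading first. Spikes are small with these dyes, so count green/red ratio rises over 3% above baseline lasting at least two frames, checking the flow control for false positives. Later, rewet in calcium-free solution with EGTA to test for influx.

Allow three weeks for ordering and loading trials, five for recording and two for analysis. Collect your fifty cells across three independent cultures, using a fresh channel each time. In the application, describe the treatment as osmotic recovery and propose Chlorella as the next stage.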